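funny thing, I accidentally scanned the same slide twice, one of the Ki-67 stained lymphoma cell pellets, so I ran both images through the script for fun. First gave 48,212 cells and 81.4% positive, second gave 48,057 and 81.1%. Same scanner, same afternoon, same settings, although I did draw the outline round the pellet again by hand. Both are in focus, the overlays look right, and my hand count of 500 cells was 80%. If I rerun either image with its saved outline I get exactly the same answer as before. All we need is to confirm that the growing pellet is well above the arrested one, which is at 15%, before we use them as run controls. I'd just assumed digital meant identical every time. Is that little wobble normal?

Yes, that's normal, and it's very good repeatability. Your cell counts differ by about 0.3% and positivity by just 0.3 percentage points.

Digital does mean identical when the pixels and outline are identical, as your reruns show. Redrawing the outline takes in slightly different cells at the edge, which probably explains most of the count difference. Each scan also has tiny variations in focus, illumination and sensor noise that nudge a few borderline nuclei across the threshold.

With 81% against 15%, and your hand count agreeing, the pellets are clearly separated, so go ahead and use them as run controls. Jot both results in your control record as a handy measure of rescan variation, and expect somewhat bigger shifts between staining runs, since those involve new sections and fresh reagents.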